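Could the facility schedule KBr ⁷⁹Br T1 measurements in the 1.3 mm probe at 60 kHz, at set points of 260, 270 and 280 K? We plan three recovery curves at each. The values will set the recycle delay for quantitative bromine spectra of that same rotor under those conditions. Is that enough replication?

Your repeats all use one method, which can conceal an error that only a different approach would expose. Gene-flow tests, for instance, can agree among small species sets and change their verdict with a larger one.

For that to matter, the answer must rest on a choice that the repeats leave untested. With KBr, it is the choice of thermometer. Near room temperature, T1 and shift temperatures can differ by about 10 K, and T1 can overstate a span by half. Reports are mixed, so anyone calibrating temperature should check both against methanol.

You never convert T1 to kelvin, however. You need the relaxation time itself, measured on the very rotor that you will use. Three curves per set point are enough, and we'll book them as requested. Set the recycle delay to at least five times the longest T1.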